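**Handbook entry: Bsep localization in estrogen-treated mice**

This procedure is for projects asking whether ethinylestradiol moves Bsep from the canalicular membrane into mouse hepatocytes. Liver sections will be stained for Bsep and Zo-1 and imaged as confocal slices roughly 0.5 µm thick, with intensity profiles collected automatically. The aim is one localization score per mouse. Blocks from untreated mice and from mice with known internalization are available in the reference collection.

In thin optical sections of duct-ligated rat liver, Bsep at the tight junctions relative to cytoplasm reveals internalization more sharply than center ratios or the inside/total fraction. The center probably suffers from open lumen resembling microvilli emptied of transporter.

1. Extract perpendicular 8 µm profiles from straight, unbranched canaliculi, so that each includes cytoplasm on both sides.
2. Require flat Zo-1 tails, peaks 0.8–2.5 µm apart and within 15% in height, and a valley below 20% of the smaller peak. This gives cleaner average traces.
3. Keep the top 20–30 per image, weighting symmetry and valley depth equally. Unranked profiles can make two controls look different.
4. Sum Bsep on both sides at the Zo-1 peaks (M, 0.5 µm each), in adjacent cytoplasm (N, 0.5 µm) and in deeper cytoplasm (F, 1 µm). Calculate M/(N + F), which avoids the center and drops as Bsep moves inward.
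5. Because both species and trigger differ here, compare it with center/cytoplasm and whole-profile variance on the same profiles from a few reference mice of each kind. Score the estrogen series with whichever separates them best while untreated mice agree.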